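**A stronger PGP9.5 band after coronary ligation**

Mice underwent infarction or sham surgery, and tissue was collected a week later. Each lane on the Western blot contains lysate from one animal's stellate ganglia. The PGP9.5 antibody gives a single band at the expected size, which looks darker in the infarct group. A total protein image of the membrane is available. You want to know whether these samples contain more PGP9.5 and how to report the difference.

A band sums the protein from every cell that went into the tube, so its meaning depends on which cells were there. This causes trouble in ventricular homogenates. Cardiomyocytes make PGP9.5, also called UCHL1, and appear to supply most of it even in healthy mouse myocardium. They also account for its rise after infarction. A ventricular band therefore cannot measure nerve supply, and that question calls for counting fibers in sections.

These lysates came from stellate ganglia, which lie outside the heart and contain no cardiac muscle. The question also concerns the abundance of the protein itself. Ordinary densitometry is appropriate.

1. Choose an unsaturated exposure, and use a dilution series of pooled lysate to confirm that both the band and the total protein signal fall within the linear range.
2. Measure each band with a box of the same size and subtract the local background.
3. Divide each value by the total protein signal in its lane to correct for loading and transfer.
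4. Divide each corrected value by the mean of the sham samples on that membrane. If you need further membranes, put both groups on every one.
5. Average any repeat lanes, so that each mouse contributes a single value.
6. Plot the individual values and compare the groups, for example with Welch's t test on the log-transformed data. Give the fold change with its confidence interval.

Report the outcome as PGP9.5 abundance per unit of total protein in the stellate ganglion. If the normalized values support the increase you saw by eye, you can conclude that the protein is more abundant there after infarction. No myocyte co-stain or correction is needed.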